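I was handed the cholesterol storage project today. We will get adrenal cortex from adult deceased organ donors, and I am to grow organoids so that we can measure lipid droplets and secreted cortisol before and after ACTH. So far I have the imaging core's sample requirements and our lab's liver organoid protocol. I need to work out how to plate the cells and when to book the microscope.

Adult adrenal organoids arise by self-assembly of cells that divide only so much. Our liver Matrigel domes would probably keep them apart, leaving adherent cells that I would mostly lose when splitting. I will therefore seed about 30,000 per well, without gel, in Pluronic-coated 24-well plates, and save the floating aggregates at each feed. Growth fades after passage three, so I will book imaging by then. Suspension is supported only for normal tissue beside benign tumours, so with donor glands I must check for first-week aggregates and count recovery at every passage.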